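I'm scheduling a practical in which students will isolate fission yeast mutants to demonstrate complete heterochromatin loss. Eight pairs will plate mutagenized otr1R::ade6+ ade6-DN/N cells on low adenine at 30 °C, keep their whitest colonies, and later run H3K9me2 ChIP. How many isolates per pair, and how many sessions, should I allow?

Both numbers depend on an earlier step, where the most striking appearance is taken for the most complete defect. If complete loss looks moderate in a given background, extra replicates just repeat a biased choice.

Here clr4∆, nearly white with ade6-m210, can be distinctly pink with ade6-DN/N, for unknown reasons. Your students' whitest colonies may be chaperone, transcription or pigment variants that still have heterochromatin, spoiling the demonstration.

Experience varies between labs, so reserve four days beforehand to check the parent and clr4∆, both with your allele, on the class medium. Have students pick whatever matches clr4∆, probably pinks. Allow sessions for plating, picking and restreaking, and tlh RT-qPCR before the ChIP, advancing only isolates with strongly raised tlh. The fraction of pinks that are true hits is unknown, so set the number per pair from a pilot picked this way.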